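A short tag on the tail of the enzyme ACE2 lets researchers fish it out of insect cell cultures. Over days in the flask, much of that tag disappears, probably nibbled off by ACE2 itself, and successful production looks like failure.

Chemists purifying beetle droppings meet a related trap. One excreted compound sheds a nitrogen unaided during purification, suggesting an enzyme that need not be involved. In each case, molecules go on changing between the steps that we watch.

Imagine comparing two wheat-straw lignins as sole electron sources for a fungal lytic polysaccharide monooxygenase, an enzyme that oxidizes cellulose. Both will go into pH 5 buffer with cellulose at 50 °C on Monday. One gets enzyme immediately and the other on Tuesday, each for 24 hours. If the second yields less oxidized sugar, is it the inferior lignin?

The mixtures differ in age as well as identity, and time spent together can alter ingredients. Tuesday's tube, like the ageing culture or the processed droppings, may no longer represent what went in. Although dissolved phenolics seem to carry the electrons, a warm day's head start can cut the yield with nothing removed. Its mechanism is unknown, but it could make an equally good lignin lose.

For a fair ranking, add each lignin fresh, together with cellulose and enzyme. Skip soaking and washing, which can leave it almost inactive. Because laboratories have had mixed results, check the delay separately, using one lignin in replicate fresh and held mixtures.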